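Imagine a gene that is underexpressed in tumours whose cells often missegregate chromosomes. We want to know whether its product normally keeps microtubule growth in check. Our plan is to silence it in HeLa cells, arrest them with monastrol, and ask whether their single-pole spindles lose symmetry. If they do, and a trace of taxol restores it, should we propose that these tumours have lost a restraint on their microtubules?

That proposal would be premature. Silence DRG1 in HeLa cells and you get taxol-rescued asymmetry by removing a protein that favours assembly. Our experiment would therefore connect the gene to spindle dynamics without telling us which way it acts. The picture also differs between laboratories, so we should track EB3 comets in silenced and control mitotic cells to see whether plus ends really accelerate. Then we ask whether the purified product helps or hinders polymerisation, and whether spindle regrowth after cold tells the same story. We build the tumour hypothesis on that agreement.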